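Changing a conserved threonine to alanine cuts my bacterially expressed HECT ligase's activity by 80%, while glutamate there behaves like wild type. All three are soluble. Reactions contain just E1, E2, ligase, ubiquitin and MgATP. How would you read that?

I'd read it as either a structural or catalytic role for the threonine side chain that glutamate can also fill, or glutamate mimicking a phosphate that your wild type already carries. There is no kinase in your reaction, but E. coli has its own Ser/Thr kinases, and a ligase can apparently arrive phosphorylated enough to support its activity.

How often that happens is unknown, so check wild type by intact mass for 80 Da additions. If present, map them, treat wild type and the glutamate mutant with lambda phosphatase alongside mocks, and repurify. An activating phosphate there predicts that only wild type loses activity, and that a suitable kinase, if you have one, restores it.

Otherwise, my best guess is that alanine loses a hydrogen bond or helix cap, loosening the local fold or a contact with E2 or ubiquitin. Lost packing is next. The alanine prep could also simply contain less active enzyme, since soluble protein can be misfolded. Check that with an independent prep, gel filtration and a thermal shift, and compare initial rates, because an endpoint could hide a partial defect in the glutamate mutant.

The most informative next mutants are serine, valine and glutamine. Rescue by serine but not valine points to hydrogen bonding, provided the site is unphosphorylated, while the reverse points to shape and packing. If glutamine works as well as glutamate, the negative charge is dispensable. A structure or AlphaFold model should suggest the contact, but look at both the inverted T and L conformations, since the C-lobe moves during catalysis.

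To find the affected step, charge the E2 with ubiquitin, stop charging with EDTA, add ligase, and sample from about 10 seconds to 10 minutes, running each with and without DTT. Slow E2 discharge suggests impaired E2 binding or transthiolation, whereas an accumulating ligase thioester suggests poor transfer to lysine. Work on ice if wild type is too fast to follow.

If you suspect this site is regulated in cells, look for the phosphopeptide in cellular material and test protein that is actually phosphorylated there. Glutamate is an imperfect mimic, so a real phosphate could still activate or inhibit.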